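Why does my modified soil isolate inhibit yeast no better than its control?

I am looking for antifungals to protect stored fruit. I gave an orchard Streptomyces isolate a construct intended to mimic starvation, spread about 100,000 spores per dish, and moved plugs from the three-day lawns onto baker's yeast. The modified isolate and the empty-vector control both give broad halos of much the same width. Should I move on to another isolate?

Best answer: Repeat the test at about 1,000 spores per dish first. Crowding can itself trigger antibiotic production, probably because nutrients run out early. Your control may already be starving, which would hide the effect of a construct that mimics starvation.

Pour exactly 20 mL of R2YE without added phosphate into each 9 cm dish. Adjust both stocks to 10⁴ viable spores per mL and spread 100 µL. Also prepare dishes with 10⁴ and 10⁵ spores to see where the control switches on. Grow them at 28 °C and cut plugs from similarly covered areas at 48, 72 and 96 hours.

Pick the density and time that give reliable growth with small control halos, and repeat the comparison independently there. Weigh dried mycelium from parallel cellophane cultures, since extra growth can also widen a halo. If the halos still match, compare mycelium and agar extracts on one LC-MS instrument before giving up.

The evidence comes from limited work on ATP drain, and labs report mixed results, so let your density series show whether it applies to your isolate.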